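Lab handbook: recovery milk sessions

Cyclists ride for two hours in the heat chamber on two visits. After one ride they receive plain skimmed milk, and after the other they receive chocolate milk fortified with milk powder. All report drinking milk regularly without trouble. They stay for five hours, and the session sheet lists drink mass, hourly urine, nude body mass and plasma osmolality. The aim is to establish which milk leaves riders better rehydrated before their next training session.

Low urine output can mean that water stayed in the body or that it was never absorbed. After hard riding, even habitual milk drinkers may malabsorb a concentrated drink and lose enough water in stool to reverse its apparent lead.

1. Record each milk's water (mass minus solids), lactose and carbohydrate per kilogram of rider, because fortification changes all three.
2. Weigh all stools at both visits, since losses cannot be assumed equal. Alternatively, weigh the rider before and after defecation, with the bladder emptied first. Enter zero if nothing is passed.
3. Log symptoms and breath hydrogen at baseline and every 30 minutes, following a day low in fermentable carbohydrate. A rise exceeding 10–20 ppm points to malabsorption. Ask about evening diarrhoea, as symptoms can come late.
4. Compute water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses, so that every route counts. Try fractions from 0.75 to 0.90, and report a ranking that flips as unresolved.
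5. Show each rider's difference between milks, because a few can dominate the mean.
6. Check against plasma osmolality as well as body mass, which includes unabsorbed fluid.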